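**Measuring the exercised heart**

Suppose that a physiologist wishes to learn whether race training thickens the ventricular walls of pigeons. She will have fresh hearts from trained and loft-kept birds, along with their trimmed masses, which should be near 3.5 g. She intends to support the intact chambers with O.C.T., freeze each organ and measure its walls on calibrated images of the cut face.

The injected volume needs deliberate choice. Although one beat's worth seems faithful to life, it can split a bird heart's right ventricular wall during freezing. Begin instead with half the predicted stroke volume: 0.5 × 0.175 × M^1.05 mL per ventricle, for a heart of M grams. At 3.5 g, this is about 0.33 mL.

No fill has been established for pigeons, so rehearse on spare hearts, examining the right wall both unfrozen and sectioned. Should it split, first lower the volume. Adopt for all birds a fraction that leaves unbroken walls and distinct chambers.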